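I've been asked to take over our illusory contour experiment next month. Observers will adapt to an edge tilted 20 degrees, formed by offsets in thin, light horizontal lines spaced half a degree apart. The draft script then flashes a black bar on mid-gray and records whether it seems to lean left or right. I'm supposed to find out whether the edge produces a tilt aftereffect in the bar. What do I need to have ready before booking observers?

The test screen needs the most work. The script adapts people among lines and then takes the lines away. That mismatch weakens the aftereffect, even if I equate mean luminance, so a null on gray wouldn't show that the edge and the bar use separate mechanisms.

First I'll build a matching background: light horizontal lines, half a degree apart, with the inducers' width and luminance. They'll run straight across without offsets, leaving no contour. I'll put them midway between the adaptor's line positions and draw the bar on top. Gray of equal mean luminance stays in as the comparison.

Someone will ask whether any gain comes from lines crossing the bar, or from luminance. I can control for both with two more backgrounds of short lines, one parallel and one orthogonal to the inducers, with equal total length. I'll leave a central strip wide enough to clear the bar at every test tilt, and jitter the ends and positions so that they form no contour and give no tilt cue. Parallel lines should give more transfer. Orthogonal lines still give some, so I mustn't treat them as zero.

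Each of the four backgrounds needs its own unadapted baseline, since lines can bias apparent tilt. I'll fit left/right responses against bar angle, take the 50% point as subjective vertical, and calculate adapted minus baseline on the same background. That cancels additive biases.

I'll counterbalance the blocks and run every observer on every background, testing the differences directly within observers. Even among matching lines, I expect much less than a bar-to-bar aftereffect, so I need fine angle steps and enough trials for a small shift.

I'll rewrite the script with the continuous lines as the main test of transfer, and report that result beside gray and the two short-line controls.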